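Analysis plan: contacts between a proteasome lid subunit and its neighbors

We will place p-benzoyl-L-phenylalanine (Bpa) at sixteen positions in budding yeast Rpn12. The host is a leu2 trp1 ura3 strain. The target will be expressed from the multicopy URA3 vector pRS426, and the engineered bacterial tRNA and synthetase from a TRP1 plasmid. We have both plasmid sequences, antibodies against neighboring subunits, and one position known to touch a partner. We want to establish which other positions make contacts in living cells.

The backbone will be used as supplied. Repair is a concern when a LEU2 marker fragment brings along the neighboring leucine tRNA gene. In pESC-LEU, that gene starts 463 nucleotides before the LEU2 start codon and is reported to reduce Bpa incorporation greatly. Our plasmids are selected through URA3 and TRP1, so neither carries that fragment, and there is nothing to delete.

1. We will clone RPN12 under its own promoter, adding a C-terminal triple FLAG tag followed by a non-amber stop codon. Only protein translated through to the end will carry the tag.

2. We will introduce one amber codon per construct and verify each by sequencing. The parent plasmid will serve as the control without an amber codon.

3. Before completing the panel, we will grow a few constructs, including the known contact, with and without 0.5 mM Bpa. We will compare their full-length protein on FLAG blots. Substantial signal without Bpa will be read as background readthrough. Complementation will not count as proof of incorporation, because readthrough can also yield functional protein.

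4. We will irradiate cells on ice at 365 nm, starting with about 54 kJ per square meter over 15 minutes. Matched samples will omit either the light or the Bpa.

5. We will score a cross-link when a shifted band requires both Bpa and light, and identify the partner with our subunit antibodies.

6. Once the known contact gives such a band, we will build and score the remaining mutants under the same conditions. If it fails, we will troubleshoot incorporation and irradiation before interpreting any negative site.

Positions that incorporate Bpa but give no shift will be reported as having no detectable cross-link. Because Bpa reaches only about 3 angstroms, that result will not exclude a subunit lying slightly farther away.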